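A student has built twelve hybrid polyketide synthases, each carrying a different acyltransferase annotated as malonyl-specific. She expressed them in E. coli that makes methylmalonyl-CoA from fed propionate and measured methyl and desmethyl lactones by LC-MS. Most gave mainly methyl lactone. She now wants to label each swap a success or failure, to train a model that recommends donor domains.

**Can these measurements supply her labels?**

No, the swaps remain undetermined. Propionate boosts methylmalonyl-CoA while malonyl-CoA stays scarce, so even a malonyl-specific domain can give mostly methyl product. Her model would learn to reject good donors.

**What should she do first?**

She should add matC and matB, which import and activate malonate. Keeping propionate, she should compare both hosts with and without 20 mM malonate. Ratios can shift over a hundredfold, although domains may differ.

**Which cultures should determine the labels?**

She should use the malonate-fed matBC cultures, checking that desmethyl titre itself rose.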